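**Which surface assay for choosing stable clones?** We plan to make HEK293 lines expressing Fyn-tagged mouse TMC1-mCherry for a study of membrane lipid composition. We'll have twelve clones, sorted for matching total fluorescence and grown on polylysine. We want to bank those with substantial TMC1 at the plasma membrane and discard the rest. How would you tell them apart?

**Best answer:** Unequal expression is the obvious worry, but your sorting handles that. The subtler issue is that surface assays usually require something to attach from outside, and obstructed attachment sites read as absent protein. Amyloid fibrils grown with an amphipol polymer, for instance, can barely register with their usual dye, possibly because the polymer blocks it.

Your equivalent of that dye would be sulfo-NHS biotin, which needs free extracellular lysines. You could end up discarding good clones.

Biotinylation largely misses your particular protein, probably because those lysines are inaccessible, even though human TMC1 and mouse TMC2 label well. Transfect a sample of each clone with EGFP-CAAX and take confocal sections through clear cell edges. Score thresholded Manders overlap of the marker with mCherry, expecting roughly 0.5 for good delivery and almost none for an ER-retained control. Before banking, confirm with plasma membrane blots normalized to Na/K-ATPase.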